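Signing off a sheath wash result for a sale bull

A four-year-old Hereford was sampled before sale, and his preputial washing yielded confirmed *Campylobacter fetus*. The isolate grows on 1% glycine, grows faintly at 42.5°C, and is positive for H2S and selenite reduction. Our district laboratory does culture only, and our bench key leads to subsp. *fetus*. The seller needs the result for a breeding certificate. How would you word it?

Write "*C. fetus*, subspecies undetermined; *venerealis* not excluded," and hold the certificate. Your key overlooks the fact that *venerealis* may tolerate 1.1% glycine. Its intermedius biovar also gives both of your positive reactions, and growth at 42.5°C is unreliable. This bull could be carrying a notifiable venereal infection.

What you need to know is whether the isolate grows above 1.1%. Make plates containing 0, 10, 11, 12, 13 and 15 g of glycine per liter of finished medium, blood included. Inoculate two of each from a McFarland 1 suspension, and read them after roughly three days at 36–37°C under microaerobic conditions.

Given your biochemistry, clear growth at 12 g/L (1.2%) or higher means presumptive *fetus*, while stopping at 10 or 11 g/L means presumptive intermedius. Repeat anything doubtful, and list the concentrations in your report.

This boundary has not been widely tested, so include genetically identified *fetus*, classical *venerealis* and intermedius strains. All should grow on plain medium, but only *fetus* above 11 g/L. Since certification is involved, obtain genetic confirmation whichever result you get.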